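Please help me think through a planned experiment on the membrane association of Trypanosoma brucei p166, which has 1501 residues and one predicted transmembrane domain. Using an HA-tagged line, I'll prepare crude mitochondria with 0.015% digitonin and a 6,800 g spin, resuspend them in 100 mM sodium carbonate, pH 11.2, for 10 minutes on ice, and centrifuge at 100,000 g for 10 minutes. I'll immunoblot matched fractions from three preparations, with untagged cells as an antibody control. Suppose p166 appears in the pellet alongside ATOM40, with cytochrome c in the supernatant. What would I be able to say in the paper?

I start with what carbonate separates. At pH 11.2 it opens mitochondria and strips most soluble and peripheral proteins, leaving embedded proteins with the membrane sheets. Cytochrome c in the supernatant and ATOM40 in the pellet would show that this worked.

Could p166 pellet without being in a membrane? It is large and belongs to the tripartite attachment complex, a sturdy structure linking the kinetoplast to the basal body, so I have to consider aggregates or surviving pieces of that assembly. To mislead me, though, these would have to hold most of the p166 through a treatment that disrupts most protein contacts. Ten minutes in cold alkali gives little reason to expect wholesale aggregation, and the predicted transmembrane segment independently favours membrane anchoring. I find anchoring the likelier explanation, although sedimentation alone cannot prove it. Flotation of the extracted membranes would be the test for a stronger claim.

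I would write: "HA-tagged p166 remained in the pellet with ATOM40 after alkaline carbonate extraction, whereas cytochrome c was released. Together with its predicted transmembrane domain, this supports p166 being an integral mitochondrial membrane protein." I would not use this experiment to assign the inner or outer membrane, since both pellet, or to establish orientation or that the predicted segment is itself the anchor.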